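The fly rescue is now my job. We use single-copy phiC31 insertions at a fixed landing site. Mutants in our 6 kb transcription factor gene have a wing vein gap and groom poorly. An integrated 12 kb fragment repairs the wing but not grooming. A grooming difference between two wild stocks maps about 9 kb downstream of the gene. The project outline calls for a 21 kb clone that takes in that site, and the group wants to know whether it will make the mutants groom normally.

What worries me is letting the map set the ends of the clone. It marks a place where two stocks differ. Grooming could also depend on elements that are the same in both, much farther out in either direction. The wing-only rescue already suggests missing regulation, and another short construct could cost months without telling me anything.

First I will check that independent alleles fail to complement for grooming, so I know that defect belongs to this gene.

Then comes the decision that matters most. I will begin with roughly 25–40 kb on both sides, including the upstream side where nothing mapped. If the variant sits inside a neighboring gene, I will take that gene whole. In worms I would co-inject overlapping fosmids and let them recombine in an array. Our system integrates one molecule, so I need an attB BAC of around 80 kb, or overlapping clones joined beforehand by recombineering. Large constructs integrate less efficiently, so I will book extra injections.

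In parallel I will put the 12 kb fragment, the 21 kb clone and the marked empty vector at the same landing site. That last control matters because the marker may affect behavior. I want at least three independent lines per construct in the mutant background, each assayed at least three times, with wings and grooming scored separately.

If only the BAC restores grooming, I will cut back one end at a time. I will also disrupt our gene within it, to exclude rescue by a passenger gene. If nothing works, I will extend the span or change landing sites before rejecting the gene. Meanwhile, expression from the 12 kb fragment cannot tell us which cells control grooming.

My flank sizes rest on one nematode locus and were never shown to be minimal. The extra DNA might supply enhancers or merely prevent silencing. Our own deletions will have to show how much this gene needs.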